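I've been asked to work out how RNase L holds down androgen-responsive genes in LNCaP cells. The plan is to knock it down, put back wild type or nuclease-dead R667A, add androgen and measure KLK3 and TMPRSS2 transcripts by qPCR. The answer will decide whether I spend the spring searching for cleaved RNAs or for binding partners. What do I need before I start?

Ordinarily I'd read an R667A failure as a reason to chase RNA targets, but that failure can't establish that cleavage matters. R667A doesn't restore suppression of androgen signaling, while Y312A, altered at a contact with the activator 2–5A, does. Neither shows rRNA cleavage in stimulated HeLa cells. I'm leaning on one exceptional mutant, and I can only guess at the reason. Perhaps it keeps an interaction that R667A loses, or perhaps it still cuts a little in prostate cells.

So I'll run Y312A beside vector, wild type and R667A, measuring protein levels and cleavage in LNCaP itself. If a rescuing mutant still cuts, I'll need another variant.

I also want residues 1–335, which lack the nuclease domain. Overexpressed, they suppress androgen signaling with endogenous RNase L present, so I need knockout cells to exclude its help.

If that fragment rescues the knockout and a mutant rescues without detectable cleavage, I'll pursue binding partners. If all the inactive mutants fail, I'll pursue RNAs, treating the need for cleavage as provisional.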